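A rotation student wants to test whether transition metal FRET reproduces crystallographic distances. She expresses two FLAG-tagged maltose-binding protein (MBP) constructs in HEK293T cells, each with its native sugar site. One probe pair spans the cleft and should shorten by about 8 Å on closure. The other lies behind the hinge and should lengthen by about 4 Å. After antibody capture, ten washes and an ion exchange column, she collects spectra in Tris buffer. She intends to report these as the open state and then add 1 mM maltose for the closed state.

**Question 1. What is she likely to find, and why?**

She should expect closed-state FRET in both conditions. MBP from these cells can retain what appears to be an endogenous ligand, perhaps glycogen, through extensive purification. Maltose binds with only micromolar affinity and leaves quickly, but another molecule need not behave that way. Her "open" distances would then be about 8 Å too short across the cleft and 4 Å too long behind the hinge. The ligand has not been identified and the evidence is slim, so she should check by adding maltose. If both pairs match the closed structure and neither moves, prebound ligand is the first suspect. If they switch fully, she needs no mutation.

**Question 2. How can she obtain both states?**

She should introduce W340A into both constructs, weakening the pocket so that the protein purifies open. This raises the maltose Kd from about 2 µM to about 280 µM. Since occupancy = [L]/(Kd + [L]), her planned 1 mM would fill only 78% of sites, whereas 10 mM fills 97%. She should titrate the labeled mutants to confirm saturation. Were the native pocket essential, she could try bacterial expression or unfolding and refolding, subject to the same check.

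**Question 3. How should she turn the new spectra into distances?**

In each state, she divides donor fluorescence with acceptor by that without. She divides this ratio by the equivalent for a construct lacking the acceptor site, and subtracts the result from 1 to get E. Maltose should raise E across the cleft and lower it behind the hinge by roughly the predicted amounts. Only then may she label the buffer state open. Directly inverting E = 1/[1 + (r/R₀)⁶] somewhat understates the motion, so she averages it over a Gaussian distribution and solves for the mean. She uses a full width at half maximum of 8 Å and, because that width is assumed, repeats the calculation over 6–9 Å.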